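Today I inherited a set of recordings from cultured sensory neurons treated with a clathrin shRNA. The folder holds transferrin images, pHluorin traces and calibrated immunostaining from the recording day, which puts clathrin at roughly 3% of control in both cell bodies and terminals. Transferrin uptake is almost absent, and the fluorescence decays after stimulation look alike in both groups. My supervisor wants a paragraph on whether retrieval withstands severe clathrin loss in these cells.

Most people would confirm the transferrin block, compare decay rates and report that retrieval is preserved. That goes wrong when the block is the only evidence of adequate knockdown. At about a quarter of normal clathrin, uptake is largely lost while retrieval can look fine, only to collapse near an eighth, even at body temperature. In that situation I would need to deplete further and plot both readouts against measured protein.

But these cells were stained on the recording day, and about 3% remains, including at the terminals. That is well past the range where a modest reserve could mislead me, so the straightforward comparison is right.

I will normalize the traces as (F − baseline)/(peak − baseline) and compare initial slopes in percent per second, with a confidence interval on the difference. If it excludes meaningful slowing, I will write that retrieval tolerates about 97% depletion under our conditions. Findings vary between labs, so I will check that the result holds in each independent culture.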